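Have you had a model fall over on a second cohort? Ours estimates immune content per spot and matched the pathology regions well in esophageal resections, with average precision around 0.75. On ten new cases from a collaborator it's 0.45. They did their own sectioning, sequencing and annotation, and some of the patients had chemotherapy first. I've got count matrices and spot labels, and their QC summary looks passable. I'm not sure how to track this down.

A drop like this is common, and my first suspect is the labels. Average precision depends on how many spots are positive, so sparser infiltrates or stricter annotation can lower it with an equally good model. Start by calculating positive fraction, average precision and AUROC per case in both cohorts. Similar AUROC with fewer positives points to prevalence or incomplete labels. Annotators can miss whole infiltrates, making correct detections count as errors while AUROC may barely move.

Next, map predictions and labels beside a simple immune score using PTPRC, CD3D, CD79A and CD68. If predictions follow the markers but labels don't, check barcode matching, then request their images and annotation criteria. Have your pathologist blindly grade about 100 shuffled, spot-sized crops, mixing high-scoring unmarked spots, equally many random spots and some annotated positives. Disputed spots grading above random and like the positives suggest omissions, while grades like random suggest false positives. Correct only reviewed spots and report both scores.

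Then split by chemotherapy. If untreated cases score well, treatment is the likely cause, since fibrosis and diffuse macrophages can confuse both model and annotator. Add treated tissue to your reference or training data, and check that both cohorts have a similar mix of squamous cancers and adenocarcinomas.

If markers match the labels but predictions fail even in untreated cases, suspect a technical shift, which passable QC won't exclude. Compare chemistry, counts per spot, normalization and missing model genes. Downsampling your original counts tests depth, while refitting on shared genes addresses panel differences.

If you need to retrain, hold out whole patients and report treated and untreated cases separately.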